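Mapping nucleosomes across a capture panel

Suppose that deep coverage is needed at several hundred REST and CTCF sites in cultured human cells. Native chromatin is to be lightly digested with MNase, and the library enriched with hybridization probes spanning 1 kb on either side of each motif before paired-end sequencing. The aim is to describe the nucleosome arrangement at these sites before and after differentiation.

Choose fragment size limits from a plot of length against position, and separate the center from the flanks if both enter the nucleosome window. Capture enriches whatever DNA survived digestion, regardless of what protected it. REST and CTCF sites can yield central fragments of about 122–137 bp, so the customary 130–200 bp window can mix them with the flanking nucleosomes. These lengths have been established only as averages for one human iPSC line and its neural progenitors.

1. For each condition, plot fragment length against the distance from fragment midpoint to motif, keeping REST and CTCF apart. Look for a central cluster extending into the nucleosome window.

2. If there is one, profile the flanks with fragments of about 162–188 bp, adjusting the limits to the plot. This deliberately omits the canonical 147 bp class. A successful split leaves the arrays clearly resolved from the central peak.

3. Make a second track for the central fragments, starting at about 122–137 bp. The long-fragment track excludes core-length reads and could miss fragile nucleosomes, so a gap in it does not demonstrate nucleosome-free DNA.

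4. Test the central particle in the cells being studied, because laboratories have obtained different results on its identity. Perform H3 ChIP after both light and heavier digestion, together with factor ChIP in matching cells and conditions. H3 that disappears with further digestion suggests a fragile nucleosome, whereas factor without H3 supports a footprint.

The same tests are needed to interpret differentiation. The central peak can fade while the arrays remain, but this need not mean that the factor has gone. Arrays have not been shown to persist without either factor, and depleting CTCF disrupts them and lets nucleosomes cover the motif.

Where no central cluster enters the window, retain 130–200 bp. Otherwise, split above the cluster and withhold its identification until the ChIP is complete.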